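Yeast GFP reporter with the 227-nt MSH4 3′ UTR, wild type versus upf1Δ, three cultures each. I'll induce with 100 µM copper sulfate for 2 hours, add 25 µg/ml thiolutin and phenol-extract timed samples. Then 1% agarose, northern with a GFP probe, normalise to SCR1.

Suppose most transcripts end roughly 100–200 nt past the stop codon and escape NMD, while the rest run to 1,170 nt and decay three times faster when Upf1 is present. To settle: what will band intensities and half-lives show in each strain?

I expect a strong, broad short band with similar intensity and half-life in both strains. The weaker long band should be roughly three times more intense in upf1Δ at time zero, with a half-life about three times that in wild type.

At steady state, abundance is proportional to half-life if synthesis is unchanged. Two hours of induction should be enough to approach that for typical yeast mRNAs. Total GFP signal will rise only modestly in upf1Δ because the long form is a minority.

Could the short band hide an NMD-sensitive species? Agarose will merge ends spread over 100–200 nt, but a sensitive species would have to make up a substantial share to change the band's decay, and here those transcripts escape NMD. Pooling them is fine. The sensitive form is about a kilobase longer and will separate cleanly on a 1% gel.

I'll quantify the two bands separately against SCR1, fit each culture's decay, and compare half-lives between strains, expecting upf1Δ to wild-type ratios near one for short and three for long.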